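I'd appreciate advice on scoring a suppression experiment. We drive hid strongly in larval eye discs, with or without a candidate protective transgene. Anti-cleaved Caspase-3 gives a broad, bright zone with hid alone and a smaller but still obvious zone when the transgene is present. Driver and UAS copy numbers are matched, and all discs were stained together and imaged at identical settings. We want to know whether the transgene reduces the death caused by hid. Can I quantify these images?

Go ahead with your Caspase-3 images. Outline the same anatomical region in each disc, apply one threshold, divide positive pixels by total regional pixels and compare genotypes, treating each larva as a replicate.

This antibody becomes a concern when nearly blank normal discs are taken to show low baseline death. That claim calls for checking anti-cleaved Dcp-1 in your own controls, since it may reveal more, although labs' results are mixed. You are measuring strongly induced death, clearly labeled in both groups. Caspase-3 suits that job, so no second marker is needed.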